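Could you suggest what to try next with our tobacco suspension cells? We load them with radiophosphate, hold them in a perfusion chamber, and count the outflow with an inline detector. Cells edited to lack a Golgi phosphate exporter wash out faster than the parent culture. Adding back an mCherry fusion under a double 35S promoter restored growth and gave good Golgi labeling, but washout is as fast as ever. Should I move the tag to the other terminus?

The double 35S promoter is what catches my eye. It may make enough protein for a barely visible share to reach the plasma membrane and release phosphate into your perfusate. That could match the mutant's secretory loss, so your trace cannot distinguish an active fusion from a dead one.

Keep the tag and change the promoter. Make two or more native-promoter lines, check their transcript against the parent, and perfuse them alongside your three existing cultures. Divide cumulative outflow counts by outflow plus remaining cell counts, correcting for counting efficiency. A return to the parental value means the fusion works.

Then study the 35S construct as a gain of function. Put it into parental cells against an empty vector, where extra washout cannot mean failed rescue. Check sulfate release for general leakage, and image protoplasts from both promoter types at identical settings with a plasma membrane marker. These checks matter because the surface route rests on indirect evidence, and some Golgi transporters show no such effect.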